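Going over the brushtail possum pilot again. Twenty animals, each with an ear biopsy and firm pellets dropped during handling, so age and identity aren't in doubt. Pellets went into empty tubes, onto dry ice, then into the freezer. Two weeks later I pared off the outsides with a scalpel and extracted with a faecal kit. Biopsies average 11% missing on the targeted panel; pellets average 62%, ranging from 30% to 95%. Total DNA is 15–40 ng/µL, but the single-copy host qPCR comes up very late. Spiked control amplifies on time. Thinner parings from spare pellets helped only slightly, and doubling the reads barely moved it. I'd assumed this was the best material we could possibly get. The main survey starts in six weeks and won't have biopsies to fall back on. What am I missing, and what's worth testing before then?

My best bet is freezing and then paring, which can lose most loci even from fresh pellets. Wash the cells into lysis buffer before freezing instead. Host cells sit mainly in the thin mucus coat, and even a thin paring is probably mostly plant material and bacteria. Plenty of total DNA, late host qPCR and a normal spike all point to too few host templates, which extra reads can't fix.

Put one fresh pellet in a roomy tube holding your kit's starting volume of lysis buffer (800 µL of CD1 for PowerFecal Pro). Shake to wash the whole surface without breaking it, since soaking alone helps little. Remove the pellet, freeze the liquid promptly at −20°C and extract it within a month, starting at the kit's first step and finishing in about 50 µL.

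This needs confirming in possums, so on ten or so animals compare it with your current method and a moistened swab placed straight into buffer, a less consistent fallback. Try two shaking times, then standardise. Screen by host copies per microlitre, then judge missingness, including the worst samples, and agreement with the biopsies. Try washing spare pellets now, dropping them into buffer still frozen, though failure there wouldn't rule out fresh washing.

Pellets passed during handling may also carry less mucus, and washing is less certain beyond about two hours, so include naturally dropped ones, aged as they will be in the survey. Comparing short and long host amplicons will show whether degradation contributes.

If yields remain low, combine washes from several pellets per dropping, screen by qPCR and genotype in triplicate. Try to settle the method by week four.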